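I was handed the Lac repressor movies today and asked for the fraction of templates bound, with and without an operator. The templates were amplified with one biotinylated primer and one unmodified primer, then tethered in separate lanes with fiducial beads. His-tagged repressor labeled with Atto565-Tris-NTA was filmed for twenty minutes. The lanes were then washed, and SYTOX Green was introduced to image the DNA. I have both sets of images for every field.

A colocalization event shows that a label stopped near a DNA position, without showing what held it there. If a mapping dye is attached during the binding movie, the dye itself could be responsible. There is a qualitative report of this for Atto633 with our protein label. In that arrangement I would want a restriction site in the primer, so that I could cut the dye off before protein went in.

Here, though, neither primer carried a dye, and the stain arrived after filming ended. The repressor never met a mapping dye while its binding was being recorded. There is nothing to cut off, and the ordinary analysis applies.

I will register the channels, use the beads to correct drift, and project the final DNA positions back through each movie. I will set the matching radius from the measured offsets, count templates that received protein, and correct for chance events using DNA-free positions. Then I will report the operator and no-operator fractions over the same twenty minutes, with their uncertainties.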